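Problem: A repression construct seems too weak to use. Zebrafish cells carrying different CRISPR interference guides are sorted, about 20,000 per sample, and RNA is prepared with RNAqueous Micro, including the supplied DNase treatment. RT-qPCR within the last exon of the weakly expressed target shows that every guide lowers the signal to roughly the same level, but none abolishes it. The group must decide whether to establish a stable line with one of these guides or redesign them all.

Likely cause: A shared floor can come from genomic DNA, because repression leaves the gene itself in place. The RNAqueous DNase may leave enough DNA to hide a strong knockdown, and some can persist through another digest. Exclude this before redesigning anything, starting with a no-RT run of the target assay on existing samples.

1. Prepare fresh RNA with RNeasy Plus Micro. At low input, its gDNA Eliminator column alone takes out nearly all genomic DNA, with comparable RNA yield.

2. Sort into lysis buffer, without letting the sorted volume exceed the buffer volume. Divide buffer volume by measured volume per cell to find the limit. At 5 nL per cell, 350 µL holds 70,000 cells. Use more buffer beyond that.

3. At your working input, make roughly five preparations with DNA removal and five without. Split every eluate, and digest one half with a heat-labile double-strand-specific DNase that needs no cleanup.

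4. Amplify 2 ng of each without reverse transcription, and include no-template wells. Use both a multicopy repeat and a reference gene whose primers work on genomic DNA. The repeat detects residue too scarce for the gene assay. Estimate the surviving fraction separately for each assay as 2^(Cq untreated − Cq treated).

5. If the reference gene amplifies, adopt the extra digest and retest. If there is only a faint repeat signal, the digest is optional. If you must keep RNAqueous, plan on digesting again and verify the outcome.

6. Assess yield and integrity by high-sensitivity capillary electrophoresis, looking for a score of 8 or more. Scores mostly describe ribosomal RNA, so also compare a transcript's ends in oligo-dT-primed cDNA. Expect Cq(5′) − Cq(3′) of about one cycle or less, depending on the assay.

7. Remeasure knockdown and rank the guides on the clean RNA.

Support for this kit choice is limited and comes from whole embryos. Rerun the pilot for new tissues or larger inputs, which can overload the column.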